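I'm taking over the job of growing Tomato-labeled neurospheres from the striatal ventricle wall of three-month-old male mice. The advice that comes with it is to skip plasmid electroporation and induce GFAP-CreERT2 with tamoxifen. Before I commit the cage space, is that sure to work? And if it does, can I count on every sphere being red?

I can rely on it for full-sized red spheres, because it works in exactly this tissue and kind of animal. I can't count on all of them being red. The labeled fraction is unknown, so I won't promise a yield or treat a dark sphere as proof of a GFAP-negative founder.

There is no reason to keep electroporation as a backup. In these mice it labels surface cells that stall as small, temporary clusters, regardless of whether the plasmid uses GFAP, Nestin or CAG. What I sacrifice with tamoxifen is location, as the label goes to GFAP-positive cells throughout the niche.

For dosing, 750 mg/kg works but is unusually high, so I'll start from what our protocol approves for the line. Each hGFAP-CreERT2;Rosa26-stop-Tomato male gets two gavages in 9:1 corn oil:ethanol. Seven days on, his dissociated wall goes into 20 ng/ml EGF, with weekly feeds of EGF and 2% B27.

I'll book the cages now, induce the first cohort, and collect only the red spheres that reach full size.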